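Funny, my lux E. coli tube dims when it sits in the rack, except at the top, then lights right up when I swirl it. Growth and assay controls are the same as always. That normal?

Yes, that's normal. Luciferase needs oxygen, and in a standing tube the cells use it up faster than it diffuses down, so only the surface stays bright. Swirling mixes air back in and the light returns within seconds. Denser cultures dim faster.

It only matters when you're measuring, because the signal depends on how long the sample has been sitting. Keep volumes equal, shake for five to ten seconds, and read after the same delay each time. If a plate dims while it's being read, use a smaller volume or a more dilute culture.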